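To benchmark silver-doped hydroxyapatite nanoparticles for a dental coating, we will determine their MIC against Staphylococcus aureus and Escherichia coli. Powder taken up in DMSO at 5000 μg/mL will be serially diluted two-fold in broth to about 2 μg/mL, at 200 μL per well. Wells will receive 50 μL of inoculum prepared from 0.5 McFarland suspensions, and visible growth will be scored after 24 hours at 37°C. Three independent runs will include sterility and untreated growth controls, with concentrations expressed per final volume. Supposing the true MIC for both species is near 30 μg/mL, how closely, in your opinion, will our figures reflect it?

The stock is in neat DMSO and there is no solvent control, so the first question is how much DMSO reaches the wells that decide the MIC. The solvent is diluted in step with the particles, so a final concentration of 30 μg/mL carries 30/5000, or 0.6% DMSO, and the next well up carries about 1.25%. Preventing visible growth of either species generally takes roughly 10% or more. Only wells at around 500 μg/mL and above reach that level, and the particles would clear those anyway. DMSO should therefore not shift the endpoint.

Your figures should reflect the true MIC to within the usual single two-fold dilution. After the inoculum dilutes each well by a factor of 0.8, the relevant concentrations are about 15.6, 31.3 and 62.5 μg/mL. With the usual final inoculum of about 5 × 10⁵ CFU/mL, expect mostly 31.3 μg/mL for both organisms, with some runs reading 62.5 because the true value lies so close to a step. That is adequate resolution for your benchmark.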